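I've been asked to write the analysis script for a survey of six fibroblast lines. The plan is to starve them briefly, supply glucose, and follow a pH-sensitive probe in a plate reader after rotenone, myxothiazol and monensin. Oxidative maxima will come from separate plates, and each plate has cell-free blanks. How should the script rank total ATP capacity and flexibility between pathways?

Both rankings inherit one assumption, that a nonselective signal has a single origin. When other things feed such a signal, the named component grows on paper, proportionally most where it is really smallest. I remember this from magnetic nanoparticles: citric acid dissolves part of them, yet an iron assay still counts the dissolved metal as particle mass.

My probe likewise reports a pH change whatever produced it, and wells without cells can't mimic what drugged cells do. A weakly glycolytic line could be awarded capacity and flexibility that it doesn't have. Sugar-free MCF7 cells given these drugs can show 15–18% of their glucose capacity after standard corrections. The reason is unsettled, and I don't know that fibroblasts in a plate reader do the same, so I mustn't hard-code that percentage.

The script needs another input. I'll request glutamine-only and pyruvate-only wells for every line, with matching starvation, additions and timing, plus each medium's buffering power. Within each experiment, I'll output glucose capacity G, each sugar-free value B, B/G and G − B, marking the last as a sensitivity estimate. Then I'll compute totals and flexibility with and without B, and report any lines that swap places as unresolved.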